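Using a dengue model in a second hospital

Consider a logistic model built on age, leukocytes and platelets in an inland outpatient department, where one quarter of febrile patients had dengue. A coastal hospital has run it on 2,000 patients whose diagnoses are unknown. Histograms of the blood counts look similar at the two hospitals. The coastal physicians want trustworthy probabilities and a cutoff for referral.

Most analysts would first try expectation-maximisation (EM), which guesses prevalence, adjusts the predictions, averages them and repeats. Like confusion-matrix inversion, it requires predictors to be distributed identically at both hospitals within cases and within non-cases. Similar histograms do not establish this. If the groups' mean scores lie 0.2 apart, an unrelated shift of just 0.02 imitates ten percentage points of prevalence. Averaging unadjusted predictions can be less biased, but it leans towards the training rate and can also miss badly. Prevalence should therefore come from confirmed local diagnoses.

Begin by excluding ages absent from training, since a prevalence correction cannot improve how patients are ranked.

Next, obtain prevalence π from recent, representative laboratory records, or test a random or consecutive series without regard to score. For a 95% margin d, the sample size is n = 3.84π(1 − π)/d². Planning with π = 0.5 and d = 0.05 gives 384 patients.

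While testing proceeds, regard the probabilities as uncalibrated and their mean as a rough guess. See whether referrals change across plausible prevalences. EM serves only as a sensitivity analysis, and a narrow bootstrap interval says nothing about its bias.

With π measured, transform each prediction p into q:

logit(q) = logit(p) + logit(π) − logit(0.25),

where logit(x) = ln[x/(1 − x)]. If π were 0.50, all odds would triple, and a prediction of 0.40 would become 0.67.

Improvement is not guaranteed, so compare calibration plots and deviance before and after, preferably in held-out confirmed patients. Where miscalibration remains, regress diagnosis on logit(p) by logistic regression to obtain a new intercept and slope, or retrain.

Finally, choose the referral cutoff from local sensitivity and specificity, and update π as seasons change. Experience with this procedure rests on simple models in Southeast Asia, so errors elsewhere may differ in size and direction, which makes the local check essential.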